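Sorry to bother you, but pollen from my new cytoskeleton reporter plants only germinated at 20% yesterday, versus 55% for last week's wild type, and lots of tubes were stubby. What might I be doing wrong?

Possibly nothing. Pollen germination varies a lot between days, and 55% one week and 20% the next can happen with wild type alone. Repeat with reporter and wild type side by side on the same medium, using three or so plants each and counting about 200 grains per plant.

If both do badly, suspect the conditions. Use freshly opened morning flowers from well watered plants, make fresh medium and keep the slides in a humid box. Assuming Arabidopsis, a good starting medium is 10% sucrose, 0.01% boric acid, 5 mM calcium chloride, 5 mM potassium chloride and 1 mM magnesium sulphate at pH 7.5, with 1.5% low melting agarose. Score after four to six hours at 22 °C. Dab the pollen on generously and equally, because sparse grains germinate poorly.

If only the reporter does badly, it is probably expressed too strongly. Actin markers such as Lifeact and especially talin can bundle filaments and stunt tubes. Check whether the brightest tubes are the stubbiest. If your plants are hemizygous for one insertion, the nonfluorescent half of the pollen is an ideal control on the same slide.

In that case, screen several independent lines and keep the dimmest one you can image that grows like wild type. If they're all affected, move to a weaker promoter or another marker.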